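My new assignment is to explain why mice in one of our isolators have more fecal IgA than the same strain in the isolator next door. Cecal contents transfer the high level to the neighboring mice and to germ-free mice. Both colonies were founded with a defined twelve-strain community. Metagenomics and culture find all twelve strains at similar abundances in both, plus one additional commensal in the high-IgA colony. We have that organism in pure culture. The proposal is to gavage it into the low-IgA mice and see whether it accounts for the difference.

The low-IgA mice already carry every other member of the donor community, and that settles my choice of recipient. I would worry if these were complex colonies differing in many species. Then a whole transfer could succeed by bringing partners along, while a lone isolate failed for want of them, and I would screen in affected mice after suppressing the trait with an antibiotic.

Here, any bacterial partner the extra organism uses must be among the twelve shared strains. Adding it recreates the donor's membership. An antibiotic would only disturb a background that already matches, so I'll follow the proposal.

I'll randomize cages of low-IgA mice to the isolate or saline, house the groups apart to prevent spread, and sample age-matched high-IgA mice as the reference. I'll measure fecal IgA before dosing and over the period that the cecal transfer needed, with qPCR to confirm colonization. A rise over saline will support the organism as the cause. If it establishes well and IgA stays flat, I'll count that as real evidence against it.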